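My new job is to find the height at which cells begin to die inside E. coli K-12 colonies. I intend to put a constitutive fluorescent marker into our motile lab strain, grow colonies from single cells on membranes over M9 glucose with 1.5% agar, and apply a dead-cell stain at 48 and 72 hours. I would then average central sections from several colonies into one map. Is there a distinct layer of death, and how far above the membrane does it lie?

A map like this comes from laying different colonies over one another, so a sharp layer survives averaging only if their shapes agree. With lopsided colonies, a given height could be deep inside one and near the surface of another.

I can't count on stiff agar to prevent that. In at least one motile K-12 strain, single cells on filters over 1.5% agar produce asymmetric colonies by 24 hours, while the same strain lacking flagellin (ΔfliC) produces highly symmetric ones. That makes ΔfliC my default for the marker strain and its controls. I would lose motility and one matrix component, neither of which I am studying.

Our line may behave differently, so I will first grow about 20 colonies from microscopically confirmed single cells and compare roundness and size at 24, 48 and 72 hours. Round, uniform colonies would let me skip the deletion. If they are irregular, I will grow a matched ΔfliC strain beside them and put the marker into that background if it is rounder and more consistent.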